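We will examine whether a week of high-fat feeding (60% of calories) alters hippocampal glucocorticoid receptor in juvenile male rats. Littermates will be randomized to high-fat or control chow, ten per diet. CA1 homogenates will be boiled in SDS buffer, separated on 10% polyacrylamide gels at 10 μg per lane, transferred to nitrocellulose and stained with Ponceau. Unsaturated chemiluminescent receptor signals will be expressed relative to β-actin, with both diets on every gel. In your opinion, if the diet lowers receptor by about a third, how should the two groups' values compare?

If this experiment gave a wrong answer despite clean blots and even Ponceau staining, the first step to suspect would be division by β-actin. Ponceau shows total protein, so a selective change in actin could go unnoticed. Hiding a one-third fall in receptor would require actin to fall by about a third too, while a 10% shift would only move the ratio to roughly 0.61 or 0.74. A week of high-fat feeding might remodel dendritic spines, but that mainly redistributes actin between filaments and monomers, both of which are recovered in SDS. A large change in total CA1 actin is unlikely, and quantifying actin against Ponceau would check it.

Another unseen failure would be an unrelated band migrating with the receptor, since linear exposure does not establish antibody specificity. If it supplied half the control signal, a one-third loss would appear as one-sixth. The receptor is abundant in CA1, however, and nothing here suggests that much background with a validated antibody.

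Movement of activated receptor into nuclei could also mimic loss in a cytosolic extract. Boiling whole homogenate in SDS recovers both compartments, so this does not apply.

The high-fat group's receptor-to-actin values should therefore average about two-thirds of control, or roughly 0.65 to 0.70 with controls set to 1 on each gel. The receptor band near 95 kDa should be weaker, with similar actin and Ponceau signals across diets, although individual animals may overlap.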